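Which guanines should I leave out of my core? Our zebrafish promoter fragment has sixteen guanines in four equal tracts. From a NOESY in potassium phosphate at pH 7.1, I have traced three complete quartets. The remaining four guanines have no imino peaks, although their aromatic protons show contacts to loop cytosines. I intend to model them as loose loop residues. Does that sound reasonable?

Best answer: Those four could be another quartet. A cap of C•C pairs undergoing protonation exchange can make all the underlying iminos invisible at your pH, even with their hydrogen bonds intact. Lowering the temperature may leave that motion active.

Without refolding your DNA, record a pH series that includes 6.5, 5.8, 5.0 and 4.5. See whether the integrated imino intensity rises from twelve protons to sixteen while the other signals and conformer proportions persist. Precedent is slim, so confirm any recovered quartet through its ring of H1–H8 NOEs.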